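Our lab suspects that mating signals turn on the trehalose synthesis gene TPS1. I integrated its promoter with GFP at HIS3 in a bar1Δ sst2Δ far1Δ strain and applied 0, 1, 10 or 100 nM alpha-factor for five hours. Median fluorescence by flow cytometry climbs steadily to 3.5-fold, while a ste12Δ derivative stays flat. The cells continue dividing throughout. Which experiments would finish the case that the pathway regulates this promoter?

The deciding experiment is a comparison with constitutive promoters, corrected for side scatter. In strains like yours, pheromone can raise GFP per cell about three- to fourfold without promoter-specific regulation. That boost also increases with dose and disappears without Ste12. Deleting FAR1 prevents arrest but leaves both shmooing and the boost, so everything you describe fits either explanation.

1. Integrate PGK1 and TDH3 promoter fusions to the same GFP at HIS3. Treat them and the reporter-free parent alongside your strain at every dose, using gates that retain shmoos.
2. Subtract the equally treated parent's fluorescence to get F. Calculate N = F/SSC from linear side scatter, then N(treated)/N(untreated).
3. Check that both controls give about one. Otherwise, scatter has not captured the boost.
4. As a cross-check, divide your raw fold change by the controls' raw fold change at each dose, carrying replicate uncertainty from both. Use your own control values, because the boost may differ between strains.

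A corrected value near one means no detectable specific regulation. A value clearly higher or lower calls for measuring TPS1 mRNA. Report raw and corrected values together.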